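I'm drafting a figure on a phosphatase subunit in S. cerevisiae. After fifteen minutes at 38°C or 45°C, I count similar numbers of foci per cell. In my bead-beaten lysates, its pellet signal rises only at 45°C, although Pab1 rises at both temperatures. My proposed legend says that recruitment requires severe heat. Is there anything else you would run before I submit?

Yes, test whether the 38°C foci release your subunit when the cells break. Pab1 can stay behind as weakly bound proteins escape, creating a false temperature threshold. Alongside native samples, treat freshly stressed and unstressed cells with 1% formaldehyde for an hour in ice water, followed by 0.1 M glycine. Wash, fractionate and reverse the crosslinks before blotting (95°C, 20 minutes). If fixation reveals enrichment at 38°C over the fixed control, your legend should describe probable labile recruitment. The approach is not widely validated, so probe Pyk1 to check for indiscriminate trapping.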